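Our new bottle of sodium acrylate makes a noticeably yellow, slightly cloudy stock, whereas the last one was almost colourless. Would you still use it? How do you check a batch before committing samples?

I wouldn't use it for real samples. A faint straw tint is common and usually harmless, but a distinctly yellow, cloudy stock is a recognised sign of poor sodium acrylate, probably from impurities or partial polymerisation. Such batches can give soft gels that expand less or unevenly. Ask the supplier for a different lot, and send a photograph of the two stocks.

To check a batch:

1. Make the usual 38 g per 100 ml stock in ultrapure water and let it dissolve fully at room temperature. This is concentrated enough that cold or incomplete mixing can cause haze. It should end up clear and nearly colourless against white paper. Filtering may clear the haze but won't remove dissolved impurities.
2. Cast blank gels from the new and old lots side by side, using the same APS, TEMED and other components. If you have no old stock, compare with your usual figures. Both should set in the normal time.
3. Cut pieces of known size, put them through your usual digestion buffer, and wash in water three or four times for 20 minutes each, until they stop growing. The standard recipe should reach about 4 to 4.5x, with sharp edges and enough strength to lift on a coverslip. I would reject a lot that is sticky, distorted or more than about 10% off your usual expansion.
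4. If it passes, run one expendable stained sample and check brightness and cracking, which a blank gel can't show.

If you can't wait, borrow some good stock or make it from acrylic acid, as in the TREx protocol. Neutralise slowly with NaOH on ice in a fume hood, to about pH 7.5 to 8, and match the final concentration of about 4 M.

When you find a good lot, buy several bottles. Keep the powder desiccated at −20 °C, let it warm before opening so that moisture doesn't condense inside, and freeze your monomer solution in aliquots.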